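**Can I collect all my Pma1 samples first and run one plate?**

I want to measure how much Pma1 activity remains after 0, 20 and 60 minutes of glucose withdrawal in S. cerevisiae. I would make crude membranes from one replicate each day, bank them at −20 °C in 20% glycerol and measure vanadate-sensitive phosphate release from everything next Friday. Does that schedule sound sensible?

Assay each replicate on its preparation day. Starvation leaves roughly a fifth of Pma1 activity, and freezing can halve that despite glycerol, burying it in noise. Your late samples could then show a plateau consisting entirely of oligomycin-sensitive background.

Alongside uninhibited wells, measure rates with 40 µM oligomycin and, separately, 400 µM vanadate. The oligomycin rate minus the vanadate rate gives Pma1 with that background removed, unless an oligomycin-resistant transporter is present. Evidence for the storage loss is limited, so test a split preparation fresh and thawed before banking anything.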